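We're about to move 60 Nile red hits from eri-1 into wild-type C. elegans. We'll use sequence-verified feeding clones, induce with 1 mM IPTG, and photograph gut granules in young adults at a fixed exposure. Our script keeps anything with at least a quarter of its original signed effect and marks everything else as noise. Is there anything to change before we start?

Mislabelled library clones are the usual worry, but your sequencing covers that. I'm more interested in the filter, which treats the screening background as a magnified copy of the normal one. Boosting a perturbation may carry it into new compartments, or past a level where the response turns, so removing the boost needn't just scale things down.

In your case the boost is eri-1, and the script would give a threefold change in the opposite direction the same label as no change. You could lose one of your largest wild-type effects.

Although many hits in this assay weaken, a few flip, so give the script a separate bin for them. Assay both strains side by side, each against its own empty vector, and flag clones with one confidence interval wholly above zero and the other wholly below, on a log2 scale. Confirm those with fresh cultures. The cause is unsettled, so test depth first by thinning the RNAi bacteria with empty vector in eri-1. If milder knockdown doesn't give the wild-type direction, move on to gut-only versus neuronal RNAi.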